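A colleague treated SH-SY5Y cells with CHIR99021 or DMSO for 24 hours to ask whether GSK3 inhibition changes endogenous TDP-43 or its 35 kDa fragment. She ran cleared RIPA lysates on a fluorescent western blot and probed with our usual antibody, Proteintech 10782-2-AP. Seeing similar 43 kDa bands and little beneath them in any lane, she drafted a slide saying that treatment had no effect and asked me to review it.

Reporting no effect would mistake an undetected fragment for an unchanged one. Although its immunogen overlaps the fragment, 10782-2-AP can miss basal amounts while showing full-length protein clearly. That could conceal a fall of more than half.

She should rerun the lysates with Abcam ab57105 at 1:1,000 overnight at 4°C and a near-infrared anti-mouse secondary, then quantify each band where it is unsaturated. Laboratories have mixed experience with these antibodies, so she must first check that her DMSO fragment band could lose over half its signal and remain measurable.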